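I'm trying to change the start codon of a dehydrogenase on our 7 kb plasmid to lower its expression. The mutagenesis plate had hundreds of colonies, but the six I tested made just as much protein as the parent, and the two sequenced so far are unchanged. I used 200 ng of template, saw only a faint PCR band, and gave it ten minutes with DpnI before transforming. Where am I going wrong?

You are almost certainly recovering parental plasmid. Ten minutes with DpnI can leave enough of 200 ng to give hundreds of colonies, swamping the product of a weak PCR.

1. Cut the template to 1 to 10 ng per 50 µl. It must come from a dam-positive strain such as DH5α, because DpnI needs methylated DNA.
2. Improve the PCR. With Q5 and back-to-back primers, try 25 cycles, four minutes of extension and an annealing gradient, aiming for a clear 7 kb band. Fully complementary primers amplify poorly, so redesign those if the band stays faint.
3. Digest with 10 to 20 units of DpnI for one to two hours at 37°C, mixing well.
4. Phosphorylate and ligate if the primers are back-to-back. Products with overlapping ends can be transformed directly.

Take a no-polymerase control through the same digestion and transformation. It should give almost no colonies, and if it rivals the real plate, replace the DpnI. Once it is clean, sequence three or four clones before testing expression, then confirm the whole plasmid. If the PCR still struggles, amplify two overlapping halves and join them by Gibson assembly.

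Sequence your other four clones meanwhile, since a change to GTG or TTG can lower expression too little to notice on a gel. A start codon's strength depends on the gene, so if a confirmed mutant misses the level you want, put NNN at that position in the primer and screen colonies for dehydrogenase activity.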